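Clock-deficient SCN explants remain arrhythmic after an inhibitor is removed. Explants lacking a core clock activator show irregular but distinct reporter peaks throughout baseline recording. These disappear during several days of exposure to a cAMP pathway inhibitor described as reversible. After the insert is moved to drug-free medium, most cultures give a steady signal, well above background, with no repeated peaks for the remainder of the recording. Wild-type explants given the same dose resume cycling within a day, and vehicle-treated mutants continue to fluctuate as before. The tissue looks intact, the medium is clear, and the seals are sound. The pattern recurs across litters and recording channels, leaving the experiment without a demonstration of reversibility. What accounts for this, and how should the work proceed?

Most likely, the mutants need a second washout. After days in H-89 or MDL-12,330A, Bmal1-null SCN usually stays flat through one medium change and restarts after another. Its peaks depend on intercellular signalling, whereas wild-type cells have their own clocks to drive recovery. Whether the obstacle is residual drug or a need for another stimulus from fresh medium is unknown. I would proceed in this order:

1. Three to seven days after the first washout, move each insert to a new dish with 1.2 mL of warm, fresh medium and 0.1 mM luciferin, and record for at least a week. Three 10-minute washes in warm medium may reduce carryover, but do not assume they replace this second change.
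2. If that fails, check whether the compound can bind persistently, and help the network restart. Save each explant's baseline medium and return it 1:1 with fresh medium and luciferin, restoring some secreted factors. Alternatively, give 1 to 10 µM forskolin for an hour, then wash.
3. Prolonged inhibition may selectively injure mutants. Check with propidium iodide, and try the lowest effective dose for about 48 hours.

Give wild-type and vehicle controls matching changes, and transfer some mutants into fresh drug each time to test handling alone. Require repeated peaks at intervals resembling each explant's baseline, since one may be simple reporter induction. Report the fraction recovering after each washout. Recovery after washing demonstrates reversibility, while recovery needing forskolin or conditioned medium shows only retained capacity.

If all remain flat, image single cells to distinguish desynchrony from silence, confirm suppression with an unrelated inhibitor, and report the effect as persistent over the period observed.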